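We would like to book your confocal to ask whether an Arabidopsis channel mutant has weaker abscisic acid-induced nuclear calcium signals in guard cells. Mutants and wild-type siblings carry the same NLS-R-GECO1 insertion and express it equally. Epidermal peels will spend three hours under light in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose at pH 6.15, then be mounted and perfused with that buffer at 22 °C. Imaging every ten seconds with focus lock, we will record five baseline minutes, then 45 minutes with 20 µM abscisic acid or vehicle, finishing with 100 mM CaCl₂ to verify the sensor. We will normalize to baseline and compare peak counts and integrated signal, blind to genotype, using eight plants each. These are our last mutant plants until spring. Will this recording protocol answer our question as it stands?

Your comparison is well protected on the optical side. The shared insertion, equal expression and focus lock all help, but your analysis also needs nuclei that are quiet until the hormone arrives. Although your buffer looks harmless on paper, measurements with this sensor indicate that its 20 µM CaCl₂ can itself provoke nuclear transients large enough to count as responses. The reason is unknown and the evidence is narrow, so treat it as a risk to test.

Abscisic acid responses are irregular too, so you could not cleanly remove that background by subtracting a vehicle average. It could inflate peak counts, raise the baseline you divide by, and make a poorly responding mutant resemble its siblings.

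I would keep your opening incubation but record in 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15, without added calcium. No chelator is needed. Use this for the baseline and the 45 minutes of hormone or vehicle, keeping any wait beforehand short, and finish with 100 mM CaCl₂ as planned. Run full-length wild-type recordings in both buffers first, to confirm that omission removes the background and preserves the hormone response. That costs one session and none of the plants you cannot replace.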